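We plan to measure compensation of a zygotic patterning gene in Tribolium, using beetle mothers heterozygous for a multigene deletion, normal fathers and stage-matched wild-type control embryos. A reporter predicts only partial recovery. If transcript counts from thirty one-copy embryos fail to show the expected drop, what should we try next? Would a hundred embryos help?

Look first at how much your deletion takes away. One lesion can upset several processes, and replication merely measures their sum more precisely. Protease researchers meet this when an active-site mutation eliminates both cutting and partner binding, and cutting gets all the credit.

You would be crediting embryonic feedback, although your groups also have different mothers. In Drosophila, deficiency mothers can increase zygotic snail expression until partial compensation seems total, probably by provisioning eggs differently. Something similar could hide your drop, though that is conjecture in beetles.

Spend the extra embryos on reciprocal crosses, collected together. Pair deletion fathers with females of the control mothers' genotype, and repeat your original mating. If mothers are masking the drop, the paternal deletion should give the lower one-copy to two-copy ratio. Use that cross to estimate compensation.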